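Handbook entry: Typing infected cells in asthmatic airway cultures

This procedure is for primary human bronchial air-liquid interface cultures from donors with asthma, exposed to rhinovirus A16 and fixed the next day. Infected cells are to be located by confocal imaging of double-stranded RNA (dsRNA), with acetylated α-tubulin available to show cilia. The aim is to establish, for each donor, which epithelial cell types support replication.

1. Stain infected and matched mock inserts for FOXJ1 as well as dsRNA and tubulin. In tracheobronchial cultures from healthy donors, rhinovirus C replicates mainly in FOXJ1-positive cells, and only some show an apical tuft. This is based on uncounted images, and findings vary among labs. For A16 in asthmatic cultures, do not presume that tufts are either kept or lost.
2. Use isotype-specific secondaries for anti-dsRNA J2 (IgG2a) and anti-FOXJ1 2A5 (IgG1), and add conjugated anti-tubulin last. All three are mouse antibodies, and this keeps their signals apart.
3. Take stacks at 1 µm steps and inspect orthogonal views, so that each signal is credited to its own cell.
4. Call lineage from nuclear FOXJ1, because it marks ciliated-lineage cells with or without cilia. Log tufts separately.
5. Check the pattern in our cultures by comparing both calls in each infected cell. Untufted, FOXJ1-positive cells are those that tubulin alone would miss. Many tufted, FOXJ1-negative cells mean that another lineage marker is needed.
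6. Otherwise, enter each donor's FOXJ1-positive fraction as the ciliated-lineage result, with tuft frequency beside it.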